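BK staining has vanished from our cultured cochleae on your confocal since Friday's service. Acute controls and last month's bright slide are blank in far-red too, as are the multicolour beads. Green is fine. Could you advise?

This is almost certainly a fault in the far-red imaging path, since the beads and your previously bright slide are blank too. Don't restain anything yet.

My first suspect is the red laser, usually 633 to 640 nm, being left disabled or disconnected after the service. Next is a reset configuration with the wrong dichroic, emission window or detector, followed by a misaligned or failed component.

Focus on the beads in green, check that the red laser is enabled, and reload the settings from a good image taken before Friday. Confirm collection at roughly 650 to 720 nm with normal gain. Then scan with the red line alone and watch the transmitted light detector, if fitted. No transmitted image suggests the laser or its shutter. If there is one, light is reaching the sample, so open the pinhole and try another detector. Recovery with the pinhole open suggests misalignment, while recovery on another detector implicates the original detector or its filters.

If settings don't fix it, send us the bead images from both channels so we can take it up with the service engineer. Meanwhile, keep your slides dark at 4 °C, or image them on another microscope with a far-red channel.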